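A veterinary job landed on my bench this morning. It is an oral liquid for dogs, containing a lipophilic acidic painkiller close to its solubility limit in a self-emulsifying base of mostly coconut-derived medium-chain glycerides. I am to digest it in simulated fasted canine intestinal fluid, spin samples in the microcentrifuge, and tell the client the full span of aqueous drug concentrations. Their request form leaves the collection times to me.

I cannot count on the final sample being the lowest. Early digestion can push drug into dense oil and precipitate, and some later returns. The top of the span probably comes before digestion, while drug-laden droplets still stay in the supernatant. So I will collect just before adding pancreatin and about 5 minutes after, inhibit lipase immediately, and spin both alike, avoiding the settled oil. This timing has little evidence behind it for other drugs or canine fluid, so I will first check it with a pilot covering the hour.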